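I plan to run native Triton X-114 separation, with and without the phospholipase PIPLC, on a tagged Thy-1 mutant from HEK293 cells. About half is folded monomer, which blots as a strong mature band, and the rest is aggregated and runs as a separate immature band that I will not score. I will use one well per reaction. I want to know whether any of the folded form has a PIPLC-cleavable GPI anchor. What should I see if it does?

Best answer: You are probing one site in a partly clumped sample, and enclosed sites go undetected. Antibodies, for instance, can overlook protein inside nuclear bodies, possibly through masking. Aggregated GPI proteins can similarly stay aqueous, probably by burying their lipid, and testing them takes 3 M guanidine first, removed before digestion.

Your aggregates may well do this, but it cannot change your answer. You are asking only about the folded monomer, which is plentiful and has no aggregate around its anchor.

Run the native assay as planned. If that form has a cleavable anchor, expect a clear detergent-phase band without enzyme and a weaker one with it. Read your yes or no from that loss, since the aqueous gain may be small.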